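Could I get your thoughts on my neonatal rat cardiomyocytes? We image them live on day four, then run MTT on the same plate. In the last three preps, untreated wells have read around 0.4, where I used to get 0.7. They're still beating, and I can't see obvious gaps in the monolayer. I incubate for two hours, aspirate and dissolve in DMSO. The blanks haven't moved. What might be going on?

My best bet is the imaging session, especially if it involves a dye or has changed recently. Mitochondrial dyes, illumination and time spent cool or without CO2 can all lower MTT reduction in cells that still beat. If that routine is the same as when you got 0.7, suspect the MTT stock first, since three low preps suggest something shared and normal blanks don't prove it still works.

The other main possibility is fewer cells. Myocytes spread to fill gaps, and fibroblasts also reduce MTT, so more efficient pre-plating, BrdU or a new collagenase or serum lot could lower the reading in a good-looking monolayer. Finally, you may be losing formazan, so check for purple flecks in the aspirate and undissolved crystals in the wells.

To separate these, seed two plates from your next prep. Leave one in the incubator and image the other as usual, including unstained wells if you use a dye. Test old and fresh MTT on both in triplicate, at 0.5 mg/mL in fresh, warm medium for two hours. Aspirate gently, shake in DMSO for ten minutes and read at 570 nm. Fix a few spare wells for DAPI and alpha-actinin to count total cells and myocytes, comparing with your old images if possible.

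If only the imaged plate is low, the unstained wells will tell you whether to cut the dye or shorten the session and improve temperature and pH control. The safest fix is to run MTT on a sister plate. If fresh MTT restores the signal, keep it in dark, single-use aliquots at minus 20. If everything is low and so are the counts, check viability at plating and adjust seeding, though fewer fibroblasts alone just means a cleaner culture. With normal counts, try your previous medium or serum lot and cross-check with an ATP assay.

Meanwhile, 0.4 is usable if replicates are tight, provided you normalise to identically handled controls on each plate.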